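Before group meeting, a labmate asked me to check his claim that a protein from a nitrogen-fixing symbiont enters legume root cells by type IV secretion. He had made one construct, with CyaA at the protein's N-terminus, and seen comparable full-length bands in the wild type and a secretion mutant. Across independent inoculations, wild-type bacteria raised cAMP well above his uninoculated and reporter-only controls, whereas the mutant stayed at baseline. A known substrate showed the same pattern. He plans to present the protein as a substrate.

His conclusion is sound, and one construct is enough to support it.

A single fusion causes trouble when it gives no signal. The reporter's position can prevent delivery of a well-expressed protein, and some substrates move efficiently only with CyaA at the C-terminus, despite the usual location of type IV signals. That is why new screens should cover both ends and why a negative from one end settles nothing. His fusion, however, gave a controlled positive, so its orientation evidently permits delivery.

I went through the ordinary checks in order.

1. I looked at expression first. The fusion is intact and similarly abundant in both strains, so a shortage of protein does not explain the mutant's low reading.
2. I checked where his baseline came from. He used his own uninoculated roots and bacteria making CyaA alone, which is the right comparison for his tissue and assay.
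3. I confirmed that the known substrate depended on the secretion system under the same conditions. It did, so the assay can distinguish the strains.
4. I asked whether the candidate's rise was reproducible. It appeared in independent inoculations, which is stronger support than repeated readings of one extract.
5. I compared the two strains carrying the candidate. The clear loss of signal in the mutant ties delivery to the secretion system.

He should go ahead and report secretion-dependent translocation, stating the fusion orientation and when the roots were sampled. Building the reverse fusion would not alter that verdict, because a negative from it would not cancel the positive he already has. If he later wants to locate the signal, this working construct is a suitable starting point for truncations. For the meeting, he needs only the blot and a plot of the individual cAMP readings beside their controls.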